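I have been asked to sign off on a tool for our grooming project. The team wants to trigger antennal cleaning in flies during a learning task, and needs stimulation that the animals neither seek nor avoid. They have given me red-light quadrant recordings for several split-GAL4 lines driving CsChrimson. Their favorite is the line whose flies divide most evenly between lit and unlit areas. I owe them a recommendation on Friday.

What would a harmless stimulus look like here? It should leave flies behaving as they would under the same light without those neurons activated. That need not be an even split. Empty split-GAL4 flies with the effector can have a steady liking for red light, and if ours do, the favorite line may be aversive enough to cancel it. Picking the score closest to zero could select exactly what we want to exclude.

Could I use our old empty GAL4 runs? No, that genotype can be indifferent while the split control is attracted. Nor can I borrow a correction, since the evidence is too thin to give a general value.

I will request empty split-GAL4 crossed to our effector stock, interleaved with the candidates under matching rearing, retinal and illumination. For each group I will compute (lit − dark) / total, then subtract the control mean from each candidate's mean. We must agree on a tolerable difference first, and a line passes only if its whole confidence interval fits within that margin. On Friday I will recommend those runs.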